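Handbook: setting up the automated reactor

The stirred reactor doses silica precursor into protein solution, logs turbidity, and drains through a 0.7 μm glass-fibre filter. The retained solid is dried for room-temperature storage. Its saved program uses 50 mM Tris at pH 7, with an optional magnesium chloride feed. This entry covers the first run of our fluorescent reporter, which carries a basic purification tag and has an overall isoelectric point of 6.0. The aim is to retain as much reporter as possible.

1. Exchange the reporter into 50 mM glycine at pH 7.4 and flush Tris from the lines. In Tris, an acidic protein's particles can stay small enough to drain straight through, despite a basic tag. Glycine can make capture nearly complete.
2. Turn off the magnesium feed. It can raise turbidity while leaving most protein uncaptured.
3. Check the choice in tubes, because glycine has been tried on very few proteins. Compare glycine, Tris, and Tris with 20 mM calcium chloride, the preferred fallback. Use 1 mL at 1 mg/mL, add prehydrolysed tetraethyl orthosilicate at 1:50, and include protein-free blanks to reveal background.
4. Wait an hour, spin at 14,500 × g, and wash with water. Program the buffer with the highest value of 1 − (protein mass in supernatant and wash)/(input mass), because the turbidity probe cannot tell empty silica from loaded silica.
5. Log pH throughout dosing, since glycine holds it only weakly.
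6. Assay the drain liquid before washing and drying the solid for 24–48 hours. This shows whether the filter actually retained the reporter.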